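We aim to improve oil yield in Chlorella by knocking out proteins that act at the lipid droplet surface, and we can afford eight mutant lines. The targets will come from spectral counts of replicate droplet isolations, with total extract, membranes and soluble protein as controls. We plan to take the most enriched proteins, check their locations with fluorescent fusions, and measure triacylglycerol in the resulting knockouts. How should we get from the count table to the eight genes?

The knockouts can only sample what the first filter retains. For each protein, divide its spectral count by its length, then by the sum of those values in the fraction. This gives its share, A. Enrichment is E = A(droplets)/A(control), so E can equal one however large A is.

Such a protein can still target droplets. The major droplet protein of Lobosphaera incisa is abundant and essentially unenriched, but its fusion localizes to them in tobacco pollen tubes. Ranking by E would miss any Chlorella counterpart that behaved likewise.

It follows that one ratio cannot grade the isolation. Check that other droplet proteins are enriched and that chloroplast and cytosolic markers are depleted. Repeat if nothing separates. If only the coat protein is flat, keep the data and draw no threshold from it.

Among proteins with at least two peptides and detection in every droplet replicate, admit the top 10% by A as well as the enriched candidates. Test their fusions against a neutral lipid stain, including any abundant, flat, coat-like protein, and choose the eight knockouts from those that localize.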